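Calcium dye injected under a living mouse's kidney capsule lights up the proximal tubules, yet the collecting ducts stay almost dark. Their flat traces look like unresponsive cells, but the dye probably never gets there.

I also read about disabling a transporter by chemically modifying its inward-facing side. Inhibition looks partial even with abundant reagent, and becomes complete once enough detergent opens the cell membrane. Both times, a shortfall in arrival passes for a fact about the target.

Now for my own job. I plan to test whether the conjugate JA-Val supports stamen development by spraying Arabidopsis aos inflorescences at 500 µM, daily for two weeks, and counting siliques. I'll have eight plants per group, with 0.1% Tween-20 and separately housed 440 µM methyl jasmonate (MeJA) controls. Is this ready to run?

My target is also enclosed, so whatever stays outside will seem weak. The closed bud corresponds to the membrane, and the anthers to the ducts. Volatile MeJA could reassure me as falsely as those bright tubules while I write off JA-Val.

So it isn't ready. Sprayed JA-Ile, the real hormone, essentially fails to rescue, probably through poor access. I'll pilot it at 500 µM beside both controls, expecting failure. I have no proven equivalent of detergent, so I'll then try application inside buds. Detecting conjugate in whole flowers won't establish delivery. JA-Val's failure will count only once JA-Ile, given identically, rescues reproducibly.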